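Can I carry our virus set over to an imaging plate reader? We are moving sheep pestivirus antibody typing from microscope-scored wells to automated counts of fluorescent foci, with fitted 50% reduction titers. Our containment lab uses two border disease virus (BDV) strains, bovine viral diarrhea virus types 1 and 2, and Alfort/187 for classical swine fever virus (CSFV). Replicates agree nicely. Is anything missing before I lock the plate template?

Your only CSFV strain belongs to genotype 1. Sheep infected with the CSFV-related Italian ovine pestivirus can neutralize genotype 2 strongly yet rank genotype 1 below BDV, so even perfect focus counts could mislabel them. Give two genotype 2 strains permanent places in the template, along with the ovine virus if available. Score each species by its highest titer and require a fourfold lead, checking that cutoff with known sera on your reader. Accept BDV only when it also beats genotype 2, and refer genotype 2 leads to your veterinary authority.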